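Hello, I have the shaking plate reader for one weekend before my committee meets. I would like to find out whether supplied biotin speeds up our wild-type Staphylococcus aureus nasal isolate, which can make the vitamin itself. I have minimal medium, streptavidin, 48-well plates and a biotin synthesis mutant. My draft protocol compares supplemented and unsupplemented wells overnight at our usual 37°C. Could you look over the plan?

Growth curves separate only when the supplement relieves something that limits growth. At 37°C, the cells' own biotin synthesis can keep pace, so your draft could show nothing. At 30°C, supplied biotin may cut the doubling time by about a third. Spend your one run at 30°C.

Treat the medium with streptavidin, since a few nanomolar biotin fully supports growth. Wash an overnight rich-medium culture once and dilute it to OD600 0.0001. Compare no biotin with 4 nM, including blanks and the mutant, which should grow only when supplemented. A workable format is 500 µL per well, shaken and read every 15 minutes.

Allow about 40 hours, because doublings will take hours. For each curve, fit ln(blank-corrected OD) against time during exponential growth, then calculate doubling time as ln2/slope. Give the temperature and medium with every value.

Tell your committee that the result is preliminary. This advice rests on limited evidence and other labs' findings are mixed, so check it later with fresh cultures at both temperatures.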